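A mouse starts running, its brain brightens under a calcium-imaging microscope, and a hasty observer credits it all to neurons. Yet through the skull, even a calcium-insensitive fluorescent protein can brighten. Blood absorbs light, and constricting vessels possibly let more through. Mice carrying that insensitive protein provide the necessary control.

Similarly, liquid from boiled bacterial spores can absorb ultraviolet strongly although a mutation has removed nearly all their dipicolinic acid, the compound being assayed. Other material supplies the absorbance, and a more selective terbium assay reveals the shortage. The physics differs, but each reading includes something besides its target.

Exercise.

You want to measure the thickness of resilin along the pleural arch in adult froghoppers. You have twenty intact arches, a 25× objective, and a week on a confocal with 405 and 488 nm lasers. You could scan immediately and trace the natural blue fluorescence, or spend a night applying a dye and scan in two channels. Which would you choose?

Solution. The quicker route assumes that only the target affects its channel. Where other tissue does so too, its contribution is assigned to the target. Chitinous cuticle is the counterpart of the blood and the spores' other material, because it fluoresces blue at 405 nm. Tracing blue would tend to carry the boundary into cuticle and make the resilin too thick.

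Choose the dye, since autofluorescence gives inadequate contrast here. Stain overnight in 0.01 mg/ml Acridine Orange in PBS with 1% Triton X-100. Measure resilin using 488 nm excitation and 520–580 nm emission, and show cuticle using 405 nm and 410–465 nm. This dye is not chemically specific to resilin, so compare the staining with wide-field ultraviolet photographs made beforehand.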